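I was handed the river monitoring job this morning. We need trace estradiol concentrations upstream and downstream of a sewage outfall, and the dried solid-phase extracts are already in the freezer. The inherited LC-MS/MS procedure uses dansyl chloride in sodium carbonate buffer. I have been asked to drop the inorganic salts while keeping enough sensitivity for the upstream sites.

Dansyl chloride is a sulfonyl chloride, and that decides my base. With the activated aryl fluoride MPDNP-F, I could use 4-dimethylaminopyridine. Here it would forfeit about a third of my product, and with pyridine-3-sulfonyl chloride more than half. I will use quinuclidine free base in acetonitrile, which ought to equal carbonate, heating initially for 15 minutes at 60 °C. Support for this is modest, so I will first compare absolute product areas from equally spiked river extracts prepared with quinuclidine or carbonate and given the same desalting.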